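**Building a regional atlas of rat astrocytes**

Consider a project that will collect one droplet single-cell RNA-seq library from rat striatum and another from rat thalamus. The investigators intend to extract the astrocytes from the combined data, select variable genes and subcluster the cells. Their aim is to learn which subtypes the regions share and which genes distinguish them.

A library difference can pass for a regional one. In mouse cortical glia, Cmss1 and Cdk8 can run higher across cell types in one library, escaping the customary exclusion lists and distorting subclusters. For rat, this is a reason to check: find both genes in the annotation and plot them by library in each cell type. As an inexpensive default, remove them from the variable features before PCA and retain their counts. Because each region here is also a separate preparation, neither gene should enter the atlas as a regional marker without replicate libraries.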